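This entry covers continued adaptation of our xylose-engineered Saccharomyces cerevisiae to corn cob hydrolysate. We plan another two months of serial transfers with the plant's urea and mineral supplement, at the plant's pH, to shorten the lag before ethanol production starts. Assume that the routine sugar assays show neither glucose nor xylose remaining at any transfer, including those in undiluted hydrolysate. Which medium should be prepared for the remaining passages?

1. Read the sugar record first, since tolerance does not guarantee xylose use. In acidic sulfite liquor, yeast evolved on urea and minerals can level off at low density with nearly all the xylose uneaten. That calls for evolving dense cultures with yeast extract.
2. Note that these cultures finish their xylose at full strength under production conditions, so a richer medium has nothing to correct.
3. Continue the routine assays, because the population is still changing.
4. Prepare hydrolysate with urea and minerals for the remaining passages, as the plant will.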